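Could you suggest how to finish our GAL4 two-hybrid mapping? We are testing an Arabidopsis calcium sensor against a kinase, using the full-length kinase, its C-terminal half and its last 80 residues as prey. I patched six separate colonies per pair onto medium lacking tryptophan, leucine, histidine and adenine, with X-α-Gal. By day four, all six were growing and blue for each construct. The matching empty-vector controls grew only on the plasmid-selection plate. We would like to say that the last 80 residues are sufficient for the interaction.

Repeat the same six-colony test from a fresh transformation, and make your claim if the result holds. Independent confirmation is the main thing you still need.

Colony numbers become a concern when a pair looks negative or responds only occasionally. Some real interactions activate the reporters in roughly one colony in five to one in twenty, so a handful can miss them, and 50–100 must be scored individually. Every colony you picked responded, including those carrying the shortest fragment, and your controls were clean. A larger sample would not change your call.

1. Co-transform the sensor bait with each of the three prey constructs. Include the bait with empty prey vector and each prey with empty bait vector. Select on medium lacking tryptophan and leucine.
2. Pick six separate colonies from each transformation. Patch each lightly onto your reporter medium and onto a plate selecting only for the plasmids. A heavy smear can be mistaken for growth.
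3. Read all plates together on day four, as before. Count a patch as positive only if it both grows and turns blue.
4. Report positives over viable colonies for each transformation, and show the controls alongside. If nearly all test colonies respond again and the controls stay negative, call all three constructs positive.
5. Write that the last 80 residues are sufficient for interaction with the sensor in the two-hybrid assay.

Keep the wording to sufficiency. You have not tested a kinase lacking those residues, so you cannot yet say that they are required. Similar growth among the constructs also does not establish similar affinity. If you later want to show that the contact is direct, use a pull-down with purified proteins. For the statement you propose, the small repeat is enough.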